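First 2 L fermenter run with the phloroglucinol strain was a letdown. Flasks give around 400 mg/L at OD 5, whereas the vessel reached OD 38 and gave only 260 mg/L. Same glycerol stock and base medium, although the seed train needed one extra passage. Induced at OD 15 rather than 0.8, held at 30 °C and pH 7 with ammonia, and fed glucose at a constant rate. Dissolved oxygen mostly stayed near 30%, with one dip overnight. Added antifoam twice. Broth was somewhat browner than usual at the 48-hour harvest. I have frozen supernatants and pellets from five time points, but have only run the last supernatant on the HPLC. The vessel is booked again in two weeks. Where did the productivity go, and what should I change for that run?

Your yield per OD fell about twelvefold. My best bet is that late induction and a constant feed left slowly growing cells with little PhlD or malonyl-CoA. Before changing anything, assay all five supernatants for product, glucose and acetate, and run soluble pellet fractions on a gel.

1. An early plateau with no residual glucose suggests starvation, especially if PhlD is weak. Induce at OD 3 to 5 and feed exponentially for a growth rate near 0.1 per hour.

2. Residual glucose or acetate above about 2 g/L suggests overfeeding or oxygen shortage. Reduce the feed and cascade agitation and airflow to hold 30% oxygen.

3. A titre that rises and then falls means product loss, and the browning would fit oxidation. Harvest at the peak, and check stability by spiking standard into aerated spent broth.

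4. Absent or declining PhlD could mean plasmid loss. Compare pellets by qPCR, shorten the seed train, and plate with and without antibiotic next time.

If the results are ambiguous, use earlier induction and exponential feeding, with same-day HPLC. Also transfer some culture into fresh flask medium just before induction and follow your usual protocol. Normal production there clears the seed and implicates the vessel conditions.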